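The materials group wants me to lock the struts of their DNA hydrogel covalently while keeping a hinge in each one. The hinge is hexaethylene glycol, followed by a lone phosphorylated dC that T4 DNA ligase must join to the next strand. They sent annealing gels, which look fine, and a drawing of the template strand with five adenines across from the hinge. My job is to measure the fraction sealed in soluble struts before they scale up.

Good annealing tells me that the arms bind, but not that the dC can get to the join. Those five adenines will tend to stack into a rod about 28 Å long. The hinge usually covers about 19 Å and stretches only to 24.5 Å. If I measured this design alone, I could wrongly conclude that hinged struts barely ligate.

I will ask for two unpaired thymidines, since two bases match the hinge's usual span. If they need five positions, all five should be thymidines, which seem able to bulge out of the way. That picture comes from yields and geometry at one short junction, so I will check one, two and three thymidines in their strut alongside the original.

Each tube gets 3.3 µM hinged strand, 4 µM ligase, 1.25 equivalents each of template and acceptor, and 33 µM ATP at most. I will sample at 20°C through 20 hours and quantify starting strand, adenylate and product on a denaturing gel, with a mismatched template as a control. Adenylate buildup would send me to the ATP or pairing, while untouched strand would implicate the spacer.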